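Standardising a test does not reset the living things that enter it. Crowding, weather and waiting leave lasting states.

B16F10 mouse melanoma cells that have grown crowded turn black and produce smaller or fewer tumours, even when the same number of viable cells is injected. They have probably moved into a more mature, slower-growing condition, which a viability stain cannot see.

History can also help. Fluorescence from frozen and thawed wheat leaves ranks varieties for hardiness better in late winter than just after hardening, possibly because natural frosts alter the photosynthetic membranes. The mechanisms differ, but each result depends on the period before measurement.

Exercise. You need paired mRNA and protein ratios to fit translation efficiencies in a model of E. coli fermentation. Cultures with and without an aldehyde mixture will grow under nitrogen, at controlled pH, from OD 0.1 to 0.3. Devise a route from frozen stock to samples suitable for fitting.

Solution. The preculture occupies the place of the crowded dish or the frosty field. It supplies a third of the final biomass, including stable proteins, whereas the mRNA is current.

The direction of error requires knowledge of E. coli. Untreated overnights accumulate acetaldehyde and can induce detoxification genes, while treated ones may remove their aldehydes and relax. Imagine control and treated inocula with 16 and 2 times a growing control's enzyme level. Eightfold mRNA induction then gives a protein ratio of (2/3 + 16/3)/(16/3 + 2/3), or exactly one. The model would infer an eightfold fall in translation efficiency that never occurred.

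Flat protein soon after a stationary inoculum may therefore mean that the control inherited it. The case is circumstantial, but survives both matched precultures and an absence of classic stationary-phase genes. Bacteria let you remove this history by growth. Revive the stock, split it between the two media, and keep both exponential for about eight doublings before inoculating. Measure the enzymes in each inoculum, and fit a translation effect only where those levels cannot explain the gap.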